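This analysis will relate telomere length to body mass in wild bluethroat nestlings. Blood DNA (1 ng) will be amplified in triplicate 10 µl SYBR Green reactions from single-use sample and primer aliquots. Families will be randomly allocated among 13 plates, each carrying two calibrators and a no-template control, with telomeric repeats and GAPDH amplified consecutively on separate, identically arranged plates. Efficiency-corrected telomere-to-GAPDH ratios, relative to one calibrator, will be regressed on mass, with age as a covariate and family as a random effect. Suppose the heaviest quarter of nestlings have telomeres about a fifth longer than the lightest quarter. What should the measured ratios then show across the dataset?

The telomere reaction measures the amount of repeat sequence, while GAPDH measures the number of genomes supplied, so their ratio tracks mean telomere length. Amplification varies between runs, which could obscure a difference of one fifth, equivalent to roughly a quarter of a cycle. However, a shift affecting a whole plate also affects its calibrator and divides out, and the second calibrator will show how much variation remains. To bias the trend, that remainder would have to coincide with nestling mass, which random allocation of families across 13 plates makes unlikely. It will add scatter to individual estimates but largely average out across the dataset.

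The measured ratios should therefore rise with body mass, averaging roughly 20% higher in the heaviest quarter than in the lightest. If the lightest average 1.0 relative to the calibrator, the heaviest should average about 1.2, with overlap between individuals. A positive mass coefficient in the model will be read as longer telomeres in nestlings that are heavier for their age.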